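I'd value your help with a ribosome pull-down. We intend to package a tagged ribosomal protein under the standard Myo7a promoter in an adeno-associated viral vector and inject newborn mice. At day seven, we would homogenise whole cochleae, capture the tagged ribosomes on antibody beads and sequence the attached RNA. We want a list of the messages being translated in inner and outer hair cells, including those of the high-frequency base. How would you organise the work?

Look at the tag in intact tissue before homogenising anything. In six-day-old Myo7a::Actin-GFP mice, this promoter gives clear inner hair cell expression but misses most outer hair cells, with virtually nothing at the base. Other transgenic and viral versions also express weakly or inconsistently in outer cells. If yours does, the beads will yield convincing hair cell RNA that largely omits those cells.

Begin with a ubiquitous promoter in the same capsid and confirm that it labels outer hair cells down to the base. If it fails, repair delivery before judging promoters.

Next, collect a few day-seven cochleae injected with your own vector. Stain for the tag and for MYO6, which identifies hair cells independently, and image with fixed settings. Divide tagged cells by MYO6-positive cells for inner and outer hair cells separately in the apical, middle and basal turns. MYO7A staining is no substitute, because it labels cells the promoter misses.

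Keep the vector if your target cells express enough tag. If both types are dim, troubleshoot the construct and staining. If inner cells are bright but outer cells are too dim, first try a cassette containing the CAG promoter, a loxP-flanked stop, your coding sequence and a polyadenylation signal, in Gfi1-Cre or Atoh1-Cre mice.

*"Can I count on the Cre version, and what if it lets me down too?"*

No, it is a sensible option without demonstrated superiority. Give it the same six counts, and check onset and effects on hearing. Look especially for expression in other cells, since their ribosomes would enter your sample. If it fails, test Pou4f3 or Myo15 regulatory elements in the same way. Sequence only once a driver tags both hair cell types, including the basal outer cells, at day seven.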